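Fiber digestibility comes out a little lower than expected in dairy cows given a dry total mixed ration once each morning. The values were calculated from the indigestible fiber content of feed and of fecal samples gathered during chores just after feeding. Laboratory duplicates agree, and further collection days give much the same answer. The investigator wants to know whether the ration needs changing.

Suspect the collection hour first. The fecal marker, uNDF240h (fiber undigested after 240 hours of fermentation), tends to be lowest 0–4 hours after feeding and peaks near hour 12. Calculated digestibility follows it, so repeating early collections repeats the underestimate.

Resample for three days at eight hours after delivery, or average samples from hours 12 and 24, before altering the ration. Label existing results as probably low, without applying a fixed correction. This pattern is only lightly documented, so confirm your new schedule against composites collected every 2–3 hours around the clock.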